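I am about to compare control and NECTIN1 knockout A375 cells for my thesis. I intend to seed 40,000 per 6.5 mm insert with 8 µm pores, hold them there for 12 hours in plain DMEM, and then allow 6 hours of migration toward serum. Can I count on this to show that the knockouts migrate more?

Yes, you should expect that result. This combination is known to reveal the difference in A375, whereas thin seeding or an immediate gradient lets controls migrate about as much as knockouts. Keep your DMEM free of insulin and IGF1, since they suppress junction formation.

Any single run can fail, so include extra inserts for checking control viability, junction staining and early crossing at transfer. Believe a negative only if the controls have junctions and migration is measurable. Add those extras and go ahead with your schedule.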